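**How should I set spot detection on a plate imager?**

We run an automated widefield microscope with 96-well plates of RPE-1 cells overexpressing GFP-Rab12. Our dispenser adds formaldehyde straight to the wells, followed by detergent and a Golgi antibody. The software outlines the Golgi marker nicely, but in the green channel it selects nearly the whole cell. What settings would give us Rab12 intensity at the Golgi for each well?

Your dispenser adds formaldehyde first, which traps cytosolic Rab12 above and around the Golgi. That glow hides the bound pool whichever end carries the tag, and thresholds cannot reliably separate the two.

Reprogram the run to drain the cytosol first, using slow dispensing and a plate on ice. The buffer is 110 mM potassium acetate and 2 mM magnesium acetate in 20 mM HEPES, pH 7.2. Schedule two washes, 5 minutes with 40 µg/mL digitonin in buffer, one wash, 5 minutes in fivefold buffer, and one last wash. Fix and stain afterward, then measure green intensity inside the marker outline.

Reports from different labs disagree, so devote one plate to checking this, including unextracted, untransfected and GFP-only wells. Choose the mildest digitonin treatment that clears free GFP from the cytoplasm without reducing cell counts or distorting the Golgi. The high-salt step has no proven necessity, so use ordinary buffer there if Rab12 fades. Label your output as extraction-resistant intensity, since some bound protein may also leave.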